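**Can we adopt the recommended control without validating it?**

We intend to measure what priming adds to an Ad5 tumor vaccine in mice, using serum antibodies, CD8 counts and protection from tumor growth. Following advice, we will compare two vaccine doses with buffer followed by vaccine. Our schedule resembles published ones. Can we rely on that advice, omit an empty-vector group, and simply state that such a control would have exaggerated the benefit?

A report written that way could give the wrong size, or even the wrong direction, for the vector's effect. Your buffer-first comparison does measure the prime's total benefit, but it cannot show what empty vector would have done.

**What happens.** Mice previously exposed to Ad5 usually make reduced antibody and CD8 responses to an Ad5-encoded antigen, or none at all, and may be less well protected. However, suppression depends on vector immunity, dose and route, and laboratories obtain different results even with similar schedules. Readouts can also diverge. For unknown reasons, prior Ad5 increases early binding antibodies to Friend virus antigens in CB6F1 mice, even when CD8 responses are lost.

**What to do.**

1. Keep your vaccine/vaccine group (A) and your buffer/vaccine group (B).
2. Add an empty-vector/vaccine group (C), matching the vector dose, route and timing. This is the group that tests your statement.
3. Include a buffer/buffer group (D) as the baseline for tumor growth.
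4. Measure antibodies and CD8 cells two weeks after injection two and at the endpoint. Measure protection directly, since higher titers do not guarantee it.
5. Calculate the total benefit as A−B. Divide it into the vector's effect, C−B, and the antigen's contribution, A−C.
6. Give C−B a confidence interval and a two-sided test, separately for antibodies, CD8 cells and protection.
7. Interpret each result. If C does worse than B, an empty-vector comparator overstates the benefit. If C does better, it understates it. A tight interval around zero, with values above the detection limit, indicates little bias for that readout alone. A wide interval, or two groups below detection, settles nothing.

Keep B as the primary comparator, run all four groups, and describe the vector's effect from your own measurements.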